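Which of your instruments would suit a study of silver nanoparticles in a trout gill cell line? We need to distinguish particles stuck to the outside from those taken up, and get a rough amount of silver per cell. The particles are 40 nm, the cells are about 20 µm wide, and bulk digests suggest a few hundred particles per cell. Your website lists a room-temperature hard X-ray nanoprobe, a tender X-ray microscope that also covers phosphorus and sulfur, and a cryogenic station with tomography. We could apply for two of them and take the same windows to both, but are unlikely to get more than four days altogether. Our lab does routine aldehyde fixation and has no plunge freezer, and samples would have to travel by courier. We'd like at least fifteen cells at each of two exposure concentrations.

I'd apply for two days each on the tender microscope, for silver per cell, and the nanoprobe, for particle location. Cryogenic tomography would show uptake most convincingly, but is only worthwhile if a collaborator can freeze and ship your cells.

1. Grow cells on marked silicon nitride windows, wash, fix and rinse without chloride. Critical point dry them if possible, since flattening obscures depth. Ship them dark with desiccant, including spares, unexposed cells and a 4 °C exposure as a mostly surface-bound control.
2. Use the nanoprobe first, because tender scans can shrink even fixed, dried cells. Surface particles mapped afterwards could look internal against the earlier outline, and aligning on the window marks won't correct that. This doesn't happen on every setup, so photograph a spare cell before and after a test scan on each instrument, and shorten the dwell if it changes. Map three or four cells per concentration at several tilts, with roughly 50 nm steps over selected regions. Confirm the tilt range and single-particle sensitivity with us before applying.
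3. Map all thirty cells plus controls at about 3.55 keV, below the potassium edge, with phosphorus and sulfur providing outlines. Half-micron steps at 0.5 to 1 second take roughly 20 to 40 minutes per cell. Use helium or vacuum, since argon overlaps the silver L lines.
4. Calibrate against a thin silver standard. Each particle weighs about 0.35 fg, so expect around 100 fg per cell.

If you get only one instrument, take the tender microscope and identify surface particles afterwards by low-voltage scanning electron microscopy of the same cells.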